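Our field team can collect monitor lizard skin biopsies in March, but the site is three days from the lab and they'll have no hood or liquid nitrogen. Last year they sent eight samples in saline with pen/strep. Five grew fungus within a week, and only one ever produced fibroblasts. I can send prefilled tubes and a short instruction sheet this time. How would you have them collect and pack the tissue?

I'd concentrate on cleaning the skin before cutting, then ship the biopsies cool in medium with an antifungal. Pen/strep does nothing against fungi, and three days in saline is hard on the tissue.

Send tubes nearly filled with HEPES-buffered DMEM or L-15 containing 10% FBS, 2x pen/strep, 50 µg/mL gentamicin and 2.5 µg/mL amphotericin B. Make them just before departure and have them kept cold and dark. Include sterile saline rinses and disposable instruments.

The sheet could read:

1. Work out of the wind on a clean surface, with fresh gloves and instruments for each animal.
2. Choose healthy, thin-scaled skin, avoiding wounds and shedding patches. Use the approved restraint and pain relief.
3. Scrub away dirt with chlorhexidine and a soft brush, especially between scales. Leave for two minutes, rinse with sterile saline, wipe twice with 70% ethanol and let it dry.
4. Take two 4 mm punches, if permitted, through the full skin thickness. The cells come from the pale layer beneath the scales.
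5. Shake each piece through two fresh rinse tubes, then put it straight into its own transport tube. Open tubes only briefly.
6. Seal and label with animal, date and time.
7. Keep at 4 to 10 °C, with padding between tubes and cold packs. Never let the tissue freeze.
8. Collect as close to departure as possible, and message the lab when leaving.

On arrival, wash three times, trim off the outer scale and mince to 1 mm. Plate as explants at 28 to 30 °C in several separate dishes, so one fungal colony can't cost you an animal. Digest part with collagenase if the dermis is tough. Keep amphotericin for the first week or two, and allow four weeks for outgrowth.

Before March, test the packed cooler for three days at field temperatures with a logger. If it warms up, or they can't freeze packs, borrow a 12 V fridge.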